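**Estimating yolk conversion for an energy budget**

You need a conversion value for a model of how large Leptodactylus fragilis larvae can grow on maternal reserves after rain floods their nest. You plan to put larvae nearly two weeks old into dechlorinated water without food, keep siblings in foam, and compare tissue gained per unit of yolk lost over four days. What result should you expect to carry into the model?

**First action:** Inspect the guts of both groups before accepting any value. Photograph larvae from below at the split and at matched ages within the first two days, scoring yolk separately from other contents.

**What to expect:** By two days, the larvae in water will be larger, with no visible yolk, guts full of brown material and signs of feces. Their siblings in foam will still be packed with yolk.

**Why it matters:** Faster yolk use probably contributes to the growth. The larvae probably also swallow something, although the material could be their own waste. If feeding adds tissue, your four-day ratio will overstate efficiency, and the model will overpredict growth on reserves. Water uptake may also inflate length or wet mass.

**What to enter:** Divide the gain in yolk-free dry body mass by the dry yolk mass lost, using only samples taken before anything besides yolk appears in the gut. If you have no such samples, report the larger size in water with yolk use and incidental feeding as possible contributors, and repeat with earlier sampling to obtain the model's value.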